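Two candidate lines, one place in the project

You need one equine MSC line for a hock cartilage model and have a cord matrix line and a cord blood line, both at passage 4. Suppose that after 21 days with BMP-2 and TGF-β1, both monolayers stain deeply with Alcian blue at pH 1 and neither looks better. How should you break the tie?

Do not read the tie as equal capacity. Both equine sources stain strongly in monolayer, but cord blood cells form abundant cartilage matrix in 3D and cord matrix cells form little. Overall colour may overrate a weak line by counting stained cells along with deposited matrix.

First, view the wells at 20× with phase contrast and record the dye's position. Expect it within cord matrix cells and outside cord blood cells.

Then resolve the choice in type I/III collagen sponges (5 × 2 mm). Apply 500,000 cells in 20 µl to each and wait 1 hour at 37 °C. Feed for 28 days at 21% oxygen with incomplete chondrogenic medium containing 50 ng/ml BMP-2 and 10 ng/ml TGF-β1, leaving the factors out of control sponges. Score safranin O, type II collagen protein, and Col2a1, Acan and Sox9 mRNA. Use type I collagen and alizarin red to detect fibrous matrix and mineralization.

Expect the cord blood sponges to hold clearly more cartilage matrix, and on that result commit the cord blood line to the hock model.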